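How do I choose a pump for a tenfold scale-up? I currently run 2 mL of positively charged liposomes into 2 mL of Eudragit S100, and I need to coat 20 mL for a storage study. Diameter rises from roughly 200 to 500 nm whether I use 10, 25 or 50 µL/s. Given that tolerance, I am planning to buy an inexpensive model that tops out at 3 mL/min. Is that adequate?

Hold off on buying it until you have tried a much faster addition. Your quickest run lasts 40 seconds, and that much growth suggests aggregation at every setting. The likely cause is that liposomes coated early become negative and grab positive ones entering later.

At your present scale, run replicates at 25 µL/s, at 250 µL/s and as one rapid syringe stroke, with excess polymer spinning at 1000 rpm. Judge them by diameter and polydispersity against the uncoated stock, since zeta potential will barely distinguish them. If all remain clumped, bracket your S100 concentration with a lower and a higher one. Too little causes aggregation, yet adding more does not always pay.

If speed helps, size the pump using rate = volume ÷ time. Preserving an eight-second addition for 20 mL requires 2.5 mL/s, or 150 mL/min. Your proposed pump would take nearly seven minutes. Keeping the time short follows from an inferred mechanism and requires mixing to keep pace, so verify one full-size batch before committing samples to storage.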